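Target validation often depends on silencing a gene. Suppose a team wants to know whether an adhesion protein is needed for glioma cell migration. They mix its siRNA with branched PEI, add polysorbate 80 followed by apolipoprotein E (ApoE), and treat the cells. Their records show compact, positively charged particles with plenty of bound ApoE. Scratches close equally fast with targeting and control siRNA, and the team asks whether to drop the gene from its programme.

Such data can arise when the siRNA never enters the cells. Although polysorbate 80 is useful for anchoring ApoE to solid particles, it can abolish polyplex uptake while increasing protein binding and leaving size and charge unremarkable. The migration result therefore cannot yet rule out the gene.

Rebuild the formulation without surfactant. Let PEI and siRNA associate at about N/P 7 for 30 minutes in 10 mM HEPES, pH 7.2, then supply 12.5 µg/mL ApoE for an hour at room temperature. Using labelled siRNA, compare this preparation with the original, uncoated polyplexes and free siRNA after 24 hours in serum-free medium. Read uptake by flow cytometry with trypan blue quenching. This check matters because evidence for the effect comes from few systems.

Next, measure depletion of the adhesion protein. Direct coating helps PEI only slightly and may still give no silencing. In that case, move to a hydrophobic polymer, which stands to benefit more from ApoE. Repeat the scratch assay and judge the gene only once knockdown is substantial.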